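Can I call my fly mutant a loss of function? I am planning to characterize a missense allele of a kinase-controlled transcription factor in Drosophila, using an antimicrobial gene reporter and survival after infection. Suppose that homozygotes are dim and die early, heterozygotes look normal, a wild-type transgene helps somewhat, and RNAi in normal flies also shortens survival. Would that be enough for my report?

Not yet, because a protein that actively represses its targets can pass all those tests. The worm variant ATF-7 P58S does, probably because it escapes a phosphorylation that turns the repressor into an activator. Your fly allele may or may not behave similarly.

The most useful addition is RNAi in the mutant itself. Treat mutant and normal flies side by side, each with a matched RNAi control, and score the reporter separately from survival. If the mutant brightens, its own protein was causing the defect, even if survival recovers only partly. If nothing changes, confirm that the transcript fell.

Then compare the mutant with two independent nulls, since a simple loss should be no worse than having no gene. Measure endogenous targets in the nulls with and without infection, because a factor can be dispensable at rest yet needed for induction.

On your supposed results, you could safely write "a recessive missense allele that reduces reporter expression and survival." Writing "loss of function" or "the factor maintains basal expression" would go too far. Use the descriptive wording until the knockdown and null comparisons are in.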